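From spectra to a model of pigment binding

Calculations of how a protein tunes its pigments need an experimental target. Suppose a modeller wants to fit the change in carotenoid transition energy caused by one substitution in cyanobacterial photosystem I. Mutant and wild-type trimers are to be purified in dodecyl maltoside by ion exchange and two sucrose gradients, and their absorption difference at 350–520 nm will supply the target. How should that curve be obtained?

Run both samples through one more 10–30% sucrose gradient (242,832 × g, 12 hours), recording spectra before and after. Synechocystis trimers purified as planned can retain unequal amounts of loose carotenoid, which mimic a mutation effect at 350–520 nm and would be fitted as altered binding. The extra gradient largely removes this signal and barely changes the red chlorophyll difference. Allow for the same in this untested mutant. Scale each spectrum's 550–750 nm area to its chlorophyll count, subtract wild type from mutant, and fit only features that survive repurification.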